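The guanine of ppGpp, a bacterial alarm molecule, fits a pocket on RNA polymerase. The classic mutant of that site leaves the pocket largely intact and may still bind some ppGpp. It copes fairly well with DNA damage, making an important site look minor. Incomplete inactivation can make any component seem dispensable.

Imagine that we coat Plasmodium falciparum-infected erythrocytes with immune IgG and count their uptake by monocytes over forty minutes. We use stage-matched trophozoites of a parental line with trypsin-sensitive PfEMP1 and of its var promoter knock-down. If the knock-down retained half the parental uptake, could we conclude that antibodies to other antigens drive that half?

We would again be reasoning from what survives a partial block, when the remnant itself might be responsible. Our knock-down matches the classic mutant, and uptake matches survival. In binding assays, about half the IgG on knock-down cells appears to recognise residual PfEMP1. Whether that drives uptake needs testing, but we could be overrating the other antigens.

So before concluding anything, add a matched knockout of the PfEMP1 trafficking protein SBP1, or trypsinize the knock-down before coating. Use TPCK-trypsin at 10 µg/mL for 15 minutes at 37 °C, then inhibitor and a wash. That is a hundredth of the 1 mg/mL that cleaves RIFINs, and reportedly spares them. Include mock digestion and malaria-naive IgG. If leftover PfEMP1 contributes, immune uptake should fall, and only what persists should be provisionally assigned to other antigens.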